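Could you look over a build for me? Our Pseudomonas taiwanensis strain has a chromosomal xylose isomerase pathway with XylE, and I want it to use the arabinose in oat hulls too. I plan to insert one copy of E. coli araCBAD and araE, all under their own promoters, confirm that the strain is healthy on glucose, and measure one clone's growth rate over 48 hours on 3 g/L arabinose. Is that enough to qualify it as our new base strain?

Make araCBAD alone your main construct. In this background, araE causes long lags on arabinose that differ from clone to clone, and a single copy under the native promoter is enough to do it. Without the gene, existing uptake suffices and growth starts promptly. Your glucose check would miss the defect, and one clone followed for two days could look like a failed pathway. Labs have had differing results with araE, so test it in your strain as follows.

1. Integrate araC and araBAD with their native regulation, omitting both araE and its promoter. Put your original design at the same site in the same parent.
2. Verify at least two independent clones of each, and preculture them on glucose.
3. Wash the cells and inoculate them side by side, at equal density, into minimal medium with 3 g/L arabinose.
4. Follow growth for up to a week. Record each clone's lag separately from its exponential growth rate, and look for late, scattered starts.
5. Do not stock a late culture as though it were your construct. One batch on arabinose can select mutants with a broken araE. To find out what grew, you can isolate and retest colonies, sequence fast growers from independent cultures, and rebuild the change in the unevolved parent.

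The trouble probably comes from arabinose inducing an excess of AraE, although sugar might instead be entering faster than the cells can use it. Omitting the gene deals with either, so you need not settle that first.

If the clones without araE grow poorly, consider low enzyme activity before adding transport. Should uptake prove limiting, a series of weakly expressed transporter constructs may be worth trying.

Take a verified araCBAD clone forward as your base strain unless the araE clones clearly beat it.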